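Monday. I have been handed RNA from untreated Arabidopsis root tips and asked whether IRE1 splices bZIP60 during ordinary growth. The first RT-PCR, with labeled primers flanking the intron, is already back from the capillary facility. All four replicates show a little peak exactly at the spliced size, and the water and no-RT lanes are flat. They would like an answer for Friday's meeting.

I cannot say yes yet. Amplifying across the double hairpin can make that little peak from unspliced template, just as reproducibly, and my blanks contain nothing that would expose it.

I need genomic DNA replicates at matching unspliced input, in the same PCR and capillary run. I will subtract their mean signal and require the roots to exceed it by three standard deviations. If dilutions show unspliced saturation, I will report corrected copies from a spliced RNA standard curve instead of percentages. Anything under threshold becomes "no splicing detected above background."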